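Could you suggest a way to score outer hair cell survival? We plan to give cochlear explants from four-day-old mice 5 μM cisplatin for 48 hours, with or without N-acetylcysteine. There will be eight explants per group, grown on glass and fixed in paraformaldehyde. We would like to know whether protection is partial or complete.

Most people would count phalloidin-stained hair bundles, which means letting one part vouch for a whole cell after days of damage. Any durable marker that can become separated from its cell will report cells that aren't there. Natural killer cells, for instance, collect the protein CD3 from activated T cells they touch, and get mistaken for T cells. In your cultures, a bundle left behind would be scored as a survivor, and partial protection could pass for complete.

Cisplatin does leave such remnants. It decapitates roughly 7% of hair cells at your dose and time, whereas gentamicin's 2% or so makes bundle counting acceptable for that drug.

Add an antibody against myosin VIIa to show the cell bodies. At matched positions, image from the surface down through the bodies and examine each plane. Count a survivor only where bundle and body belong together, and list bodies without bundles separately. Apply that rule to all groups, and divide each treated mean by the untreated mean.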